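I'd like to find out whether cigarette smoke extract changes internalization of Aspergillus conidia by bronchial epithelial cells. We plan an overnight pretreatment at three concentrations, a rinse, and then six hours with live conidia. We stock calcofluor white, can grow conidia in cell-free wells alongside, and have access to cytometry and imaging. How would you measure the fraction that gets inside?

Start from the fact that one of your two organisms can alter the other's physiology. Whenever that happens, a readout based on brightness may end up reporting condition instead of what you intended. Virologists meet this when a fluorescent virus kills cultured cells: they stop glowing, and the most advanced infections get scored as none.

Your epithelial cells can suppress conidia from outside, and those conidia take up little calcofluor, probably because their walls haven't developed. Were you to equate dim with engulfed, using cell-free wells as the reference, you would greatly overestimate uptake, even with identical incubation times. If smoke changed that suppression, you could also report an effect on entry that didn't exist.

I would look directly at where each conidium lies. Use your calcofluor to label them all before infection, and keep serum identical across doses. Fix at six hours and mark the host membranes with fluorescent wheat germ agglutinin, 5 µg/mL for 30 minutes. Take complete confocal z-stacks, since one plane can make a conidium on the surface look internal. Examine 100–200 per well, and divide the fully enclosed ones by the sum of enclosed and surface-bound.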